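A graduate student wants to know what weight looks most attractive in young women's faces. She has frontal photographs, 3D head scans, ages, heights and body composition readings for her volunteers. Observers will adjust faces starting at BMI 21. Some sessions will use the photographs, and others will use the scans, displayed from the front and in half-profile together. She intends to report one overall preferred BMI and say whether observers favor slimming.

**1. What could a quick overall average get wrong?**

It could announce a general taste for thinness that comes entirely from the photographs. With young men's faces, two-view 3D tends to be set about one and a half BMI units heavier, enough to remove apparent slimming from BMI 22. Changing the raters or the faces behind the transform matters far less. That evidence is narrow, so she must measure the offset afresh for women's faces.

**2. How should she build and run the task?**

She should make separate fat and muscle transforms, because BMI mixes the two. For each component, she ranks volunteers while controlling for age, height and the other component, then averages about ten faces at each extreme. Using the same women in both formats, she computes:

New shape = original + (desired BMI change / BMI gap between prototypes) × (high prototype − low prototype).

Fifteen steps across ±4 units are workable. Most importantly, every observer should adjust both formats in randomized blocks. A front-only 3D block can be added to separate viewpoint from rendering.

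**3. How should she analyze the settings?**

For each component, she subtracts each observer's photograph mean from that observer's 3D mean and averages the differences. This is her offset, which she reports with a confidence interval. She then tests each format against 21 before considering pooling. Any psychological comparison, such as short-term versus long-term attractiveness, belongs within a format, followed by a test for an interaction with format.

If a mean lies near the slider's midpoint, she should inspect the trial distributions, confirm that the transform is visible, or shift the range, because indifferent responding also averages to the middle. Finally, she should label each optimum with its format, since neither is known to reflect real-life preferences better.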